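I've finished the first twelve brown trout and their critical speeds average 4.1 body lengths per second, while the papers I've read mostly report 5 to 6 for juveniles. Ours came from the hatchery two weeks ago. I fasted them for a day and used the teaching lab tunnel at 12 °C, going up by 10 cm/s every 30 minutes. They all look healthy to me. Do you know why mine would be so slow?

Probably nothing is wrong. A mean of 4.1 is believable for hatchery brown trout at 12 °C on 30 minute steps, and the gap most likely reflects different fish and methods. I'd check these in order:

- Size matters most, because body lengths per second fall as fish grow. A 15 cm trout at 4.1 is slightly faster than a 10 cm one at 6. Compare in cm/s with similarly sized fish, using the same length measure.
- Hatchery fish often swim less well than wild or exercised ones, so look at the papers' sources.
- Shorter steps and water nearer 15 °C both tend to give higher values.
- A shared tunnel's calibration may be stale. Measure flow at each setting where the fish actually swim. Any error can be corrected in your existing data.
- Your calculation should credit the fraction of the last step completed, and correct for blocking.
- A tight tunnel can cramp swimming and lower speeds even after correction, and below the usual 10% blockage limit. If your fish (π × depth × width / 4) fill more than roughly 5% of the cross section, check a few in a tunnel where they fill nearer 2%.

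Also look at the twelve individual values. A tight cluster, with fish bursting and coasting before failing, suggests real fatigue. A few very low values suggest refusal, which darkening the front and allowing overnight settling usually helps.

If the calibration, tunnel size and endpoints hold up, carry on unchanged and report length, temperature and step details with the speeds.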